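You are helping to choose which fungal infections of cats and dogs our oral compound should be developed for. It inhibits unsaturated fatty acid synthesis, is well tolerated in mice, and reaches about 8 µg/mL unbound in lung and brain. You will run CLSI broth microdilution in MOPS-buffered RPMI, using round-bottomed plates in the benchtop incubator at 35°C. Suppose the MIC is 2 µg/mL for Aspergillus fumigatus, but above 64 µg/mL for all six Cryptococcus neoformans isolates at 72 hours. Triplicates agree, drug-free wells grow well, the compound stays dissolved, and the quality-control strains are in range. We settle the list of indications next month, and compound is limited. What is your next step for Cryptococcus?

An MIC above 64 µg/mL is more than eight times your unbound exposure, and six isolates agreeing makes an unusual strain unlikely. Good control growth, maintained solubility and acceptable quality controls remove most technical explanations. Activity against Aspergillus also argues against dead compound or wholesale loss to plastic.

Rescue by external fatty acids matters for this mechanism, but plain RPMI supplies essentially none, so that cannot explain the result. Reading at 72 hours is appropriate for Cryptococcus. Efflux, poor entry or a less sensitive target could all produce real resistance, though identifying which would not help next month's decision.

What remains is whether the assay makes the yeast depend on this pathway as it would in an animal. A benchtop incubator presumably holds room air, with about 0.04% carbon dioxide, whereas tissues contain around 5%. For Cryptococcus, that higher level is a substantial stress, and coping with it involves remodelling membrane lipids. Partial inhibition of unsaturated fatty acid synthesis could therefore be tolerable in air yet stop growth in lung or brain. Your replicates and controls would all miss that, because they share one atmosphere.

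This is only a mechanistic possibility, but it bears directly on your target, and cryptococcosis is an important feline indication for a compound that enters the brain. Testing it costs a few plates, far less material than an animal experiment.

I would repeat the six isolates once, in matched plates at 35°C in air and in 5% carbon dioxide, before removing Cryptococcus from the list. Confirm that the buffered medium holds the same pH in both, and read inhibition against drug-free growth in each atmosphere. Keep the indication if MICs fall comfortably below 8 µg/mL, and otherwise drop it. I am confident this comparison is worth the compound, although I would put the chance of a shift that large at somewhat less than even.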